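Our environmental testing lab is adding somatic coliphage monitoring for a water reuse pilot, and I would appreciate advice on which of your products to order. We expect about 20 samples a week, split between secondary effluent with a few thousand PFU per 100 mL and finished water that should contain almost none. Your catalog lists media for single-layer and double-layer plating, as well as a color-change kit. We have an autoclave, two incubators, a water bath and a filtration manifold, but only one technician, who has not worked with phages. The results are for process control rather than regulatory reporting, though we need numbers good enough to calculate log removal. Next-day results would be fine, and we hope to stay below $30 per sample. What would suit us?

Order both plating media: double-layer for the effluent and single-layer for the finished water. I can't confirm catalog items or prices, but in-house plating consumables should generally fit within $30 per sample, excluding labor.

1. For effluent, plate 1 mL portions in triplicate by double-layer, which should give a few tens of plaques each. Add a tenfold dilution for high days.
2. For finished water, test 100 mL by single-layer following EPA Method 1602, giving a detection limit of 1 PFU per 100 mL. Collect with sodium thiosulfate if chlorinated.
3. For both, order E. coli CN-13, nalidixic acid and phiX174 as the positive control, plus magnesium chloride and 150 mm dishes for single-layer plates. Run a blank and a positive with each batch, and read after 16 to 24 hours.

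At your effluent levels, a clean 100 mL sample demonstrates about 3.5 log removal, reported as "greater than". To show more, concentrate a liter or more on your manifold and check recovery with a spike.

The color-change kit is the better choice for finished water if technician time becomes limiting, but only if it has a quantitative MPN format and fits your budget.

Allow two weeks of practice on spiked samples, and hold agar at 45 to 48 °C, since overheating kills the host.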